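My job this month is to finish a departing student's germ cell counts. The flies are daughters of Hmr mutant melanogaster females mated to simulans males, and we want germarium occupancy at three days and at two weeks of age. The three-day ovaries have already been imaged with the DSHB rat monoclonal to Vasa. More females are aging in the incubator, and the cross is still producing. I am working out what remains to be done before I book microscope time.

My first instinct is to keep the antibody for consistency, but that could leave both ages wrong. It binds the melanogaster protein and not the simulans one. In young hybrids, germ cells up through stage 3 have shown only simulans Vasa, so the dark tips in those images may well contain germ cells. I will have to redo the three-day group.

The essential purchase is an anti-Vasa that covers both species. I will try it on germaria from our two parental stocks, then use it for every hybrid count, with imaging tuned to dim hybrid tips.

Could I just correct the old numbers? No established factor exists, and the late onset of melanogaster Vasa is documented only in young females of one cross. I will run both antibodies together at each age and record how often the monoclonal misses a germarium that the new antibody labels.

I still expect many truly empty germaria, which I will confirm with alpha-spectrin and Traffic jam. For each age, I will give occupied over total, the antibody and my ovary selection criteria.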